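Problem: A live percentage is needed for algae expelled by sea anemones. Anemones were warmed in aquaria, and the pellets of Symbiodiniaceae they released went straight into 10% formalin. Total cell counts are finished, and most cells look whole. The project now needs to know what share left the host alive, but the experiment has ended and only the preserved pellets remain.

Stain the preserved cells with trypan blue. Disperse the pellets under a hood, add two volumes of 0.4% stock to three of suspension, and read after five minutes. Symbiodiniaceae that entered 10% formalin alive reportedly remain golden-brown, whereas those that died earlier turn blue. Report brown/(brown + blue), because counting whole cells would include undamaged dead ones. Validation is sparse, so confirm the color difference using healthy and heat-killed anemone symbionts, fixed and stored like the pellets. Resort to reporting intactness only if those controls cannot be told apart.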